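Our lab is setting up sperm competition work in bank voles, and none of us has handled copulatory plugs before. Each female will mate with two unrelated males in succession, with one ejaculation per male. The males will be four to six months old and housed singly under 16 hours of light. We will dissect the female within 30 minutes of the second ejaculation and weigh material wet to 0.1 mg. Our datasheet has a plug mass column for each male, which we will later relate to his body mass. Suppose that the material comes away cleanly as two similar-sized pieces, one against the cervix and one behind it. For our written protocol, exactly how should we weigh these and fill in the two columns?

What is the obvious entry? I would be tempted to give the cervical piece to the first male and the outer piece to the second. That assumes each male left one piece and the first stayed in place.

Do the facts guarantee that? One ejaculation each limits what was deposited, but says nothing about what remained. Male rodents commonly dislodge earlier plugs during the intromissions before ejaculation. Prompt dissection limits later loss, but any displacement has already happened. Both pieces could therefore belong to the second male, or one could contain material from both.

Doesn't the clean separation help? It shows a boundary, but that might lie between two ejaculates or between parts of one plug that set differently.

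Could the masses decide it? Suppose, purely as an assumption, that one plug weighs 30 mg. Two retained plugs would total 30 + 30 = 60 mg, whereas one in two parts would give 30/2 = 15 mg per piece. Both cases produce similar-sized pieces. Your balance easily resolves the difference, but you have no single-plug baseline, and a twofold error in my assumption could reverse the reading. Partial loss would blur it further.

Would a wrong guess matter? Yes, because if heavier males remove plugs more effectively, misassignment could create or hide the very relationship with body mass that you want to test. Genotyping would not necessarily rescue it, since one male's sperm can lodge in the other's secretions.

What would I write in the protocol? Photograph the pieces in place, remove them, blot each in a standard way, and weigh each immediately in a tared, capped tube to 0.1 mg. Record cervical piece mass, outer piece mass and their total against the female, along with the males' identities and mating order. Enter "not assigned" in both male columns. For the body mass analysis, use separate single-male matings dissected at the same interval, which will also show whether one ejaculate can yield two pieces.

How sure am I? I suspect much of the material will be the second male's, though that is only an inference. I am confident that position and appearance alone cannot justify one piece per male.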